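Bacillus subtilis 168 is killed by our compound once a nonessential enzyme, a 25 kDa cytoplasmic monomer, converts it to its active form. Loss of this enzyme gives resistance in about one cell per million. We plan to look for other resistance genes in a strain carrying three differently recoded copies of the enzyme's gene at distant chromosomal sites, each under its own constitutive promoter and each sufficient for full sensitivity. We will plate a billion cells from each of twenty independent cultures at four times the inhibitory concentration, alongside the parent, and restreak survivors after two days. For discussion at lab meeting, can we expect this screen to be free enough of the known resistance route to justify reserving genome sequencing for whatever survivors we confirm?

With one copy, the known route appears in about one cell per million, so a billion parent cells should give around a thousand colonies. With three individually sufficient copies, all three must fail. If the losses are independent, that frequency is about one in a billion billion. Twenty cultures supply twenty billion cells, giving roughly two chances in a hundred million of a triple loss. Even if each copy were ten times easier to break, and early mutations enlarged some clones, the expectation would remain far below one.

The real question is whether a single event could disable all three. One deletion cannot span distant sites without removing essential genes. Gene conversion could copy a broken allele over a good one, but different recoding removes the long stretches of identity that recombination needs. Separate constitutive promoters leave no obvious shared switch whose loss would silence every copy while sparing the cell.

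Could one mutant protein poison the others? That is a real concern for enzymes that assemble from several subunits, but a monomer has no partners to spoil, and the two intact copies would keep activating the compound. A mutation affecting a cofactor or folding helper could reduce the activity of all three, but it would lie in another gene and be a legitimate discovery.

Some survivors might not be mutants at all, since a dense lawn can shelter cells, and spores or persisters can outlast exposure. Restreaking under selection should remove those. Stepwise loss of copies on the plate is also implausible, because losing one or two leaves full sensitivity and gives no growth advantage. Finally, extra enzyme might hide weak resistance by activating more compound, but that would limit what the screen finds without bringing back the known route.

I am very confident that the screen will be effectively free of resistance through loss of this enzyme's gene. The lab can go ahead as planned and reserve sequencing for whatever survivors are confirmed.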